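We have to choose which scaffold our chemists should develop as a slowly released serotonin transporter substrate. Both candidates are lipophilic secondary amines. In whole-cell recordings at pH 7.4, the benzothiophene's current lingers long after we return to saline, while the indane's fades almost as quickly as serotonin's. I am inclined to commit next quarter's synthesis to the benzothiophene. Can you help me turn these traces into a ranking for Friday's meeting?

Hold the ranking until you know what produces that tail. A permeant amine accumulates in the cell, then leaks out and restarts transport, so you could spend the quarter optimizing membrane permeation.

First, rerecord both candidates and serotonin in MES-buffered bath at pH 5.5, which greatly reduces the permeant neutral form. Use a potassium-rich, low-sodium internal solution at pH 7.2, hold at −60 mV, and determine each Km. Make sure serotonin's stays near its usual value.

Next comes the deciding experiment, since back-diffusion can prolong currents even in this bath. Give five seconds of substrate at five to ten times Km, then replace it within 100 ms with 100 µM cocaine, still at pH 5.5, with no rinse between. Blocked transporters cannot rebind escaping amine. Fit one exponential to each decay.

Favor the benzothiophene only if it remains slower, remembering that a sluggish conformational step could also explain that. Its entire advantage may evaporate. If both match serotonin, these currents cannot rank their release rates.

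Outcomes differ between laboratories, so confirm yours with paired saline and cocaine washes before committing the chemists.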